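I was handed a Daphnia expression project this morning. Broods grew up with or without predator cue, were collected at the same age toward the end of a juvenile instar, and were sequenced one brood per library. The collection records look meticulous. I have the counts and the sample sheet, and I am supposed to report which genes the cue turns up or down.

I can't assume that equal age means equal molt phase. Sub-stages can outweigh the cue, and if treated broods trail, a direct comparison will call premolt genes repressed.

So I'll first overlay kkv and nvd1, both high in premolt, on a principal component plot and identify sub-stages. I'll compare only within those containing replicates of both treatments. For leftover variation, I'll define phase as the first principal component of the markers' variance-stabilized counts, then test `~ phase + treatment` against `~ phase`. If the groups' scores don't overlap, I can't separate the effects.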